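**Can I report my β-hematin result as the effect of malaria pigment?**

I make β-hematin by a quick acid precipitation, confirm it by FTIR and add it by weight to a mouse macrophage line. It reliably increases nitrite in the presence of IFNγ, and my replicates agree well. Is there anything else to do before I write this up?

Check crystal size, which FTIR cannot tell you. Quick precipitation favors aggregated nanocrystals, and at 50 µg/ml these can roughly triple IFNγ-induced nitrite where parasite-sized synthetic crystals only double it. Remake yours with stirring, dropwise acid and an unstirred 18 hours at 70°C, then verify uniform 0.8–1.0 µm crystals by scanning electron microscopy.

Don't assume you have exaggerated the natural effect, though. Limited evidence suggests that real pigment can be more stimulatory than acid-precipitated material. Put it beside your verified batch at equal heme doses in your own cells.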